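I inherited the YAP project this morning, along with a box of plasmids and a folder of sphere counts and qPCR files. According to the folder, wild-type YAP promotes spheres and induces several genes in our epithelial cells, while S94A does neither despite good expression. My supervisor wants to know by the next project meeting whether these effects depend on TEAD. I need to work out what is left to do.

It is tempting to call this finished, but what does S94A actually remove? It disrupts TEAD binding and also weakens association with SRF, serum response factor. An inactive mutant fits either explanation, however well it expresses. In mammary cells, it can even lose IL6 and sphere responses that get stronger when TEAD is depleted. All I can report today is that the mutated region matters.

My priority has to be wild-type YAP in cells short of TEAD. I'll check which paralogs we express and hit them all with stable shRNA. That gives me four groups: vector and YAP, each with control or TEAD shRNA. I'll leave the hyperactive construct in the box, since anchorage-independent growth would muddy the counts. Two more groups with SRF shRNA are worth having, because the case for SRF is narrow and I can't assume it extends beyond basal-type mammary cells.

How will I know the knockdown worked? CYR61 and ANKRD1 must drop, or I fix it and start again. CTGF answers to both factors, so I won't rely on it.

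Then, for every readout, I'll calculate R = (YAP − vector under TEAD shRNA) / (YAP − vector under control shRNA), keeping the raw numbers beside it in case the vector baseline shifts. If R is about zero and the cells look well, TEAD is probably required. If R is about one or greater, it probably isn't, though I can't rule out the TEAD that remains. In between, I have either partial dependence or a partial knockdown.

To trust the hairpins, I'll put back resistant TEAD. Versions that can't bind DNA or YAP will show whether the effect needs the transcriptional complex.

If TEAD looks unnecessary, I'll profile genes induced within hours of activating YAP, pick factors by target-set enrichment, and knock down each. For any hit, I'll compare binding to wild-type YAP and S94A, remembering that lysate binding may be indirect, and use ChIP to see whether its depletion reduces YAP at target promoters.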